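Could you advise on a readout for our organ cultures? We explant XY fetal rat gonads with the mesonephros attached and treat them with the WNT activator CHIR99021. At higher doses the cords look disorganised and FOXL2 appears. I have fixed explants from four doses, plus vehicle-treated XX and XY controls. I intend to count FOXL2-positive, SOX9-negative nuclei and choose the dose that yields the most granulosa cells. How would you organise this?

Add PAX8 before choosing, because your readout could reward a dose that produces another cell type. In XY Znrf3 mutant mice, where WNT signalling is raised, Pax8-expressing supporting-like cells become abundant and turn on ovarian genes, including Foxl2. They seem to extend past their usual home at the rete, so cropping out rete and interstitium would leave some behind. Whether rat explants behave similarly is something you need to test.

Stain FOXL2, SOX9, PAX8 and NR5A1 together. Confirm PAX8 staining in the attached mesonephric tubules, but take your cutoff from negative-control background. This matters most, since the most feminised supporting-like cells express Pax8 only weakly.

Score both poles, the centre and the mesonephric border. For each dose, divide FOXL2-positive cells lacking both SOX9 and PAX8 by gonadal somatic cells. Repeat while ignoring PAX8, and see whether the doses change rank.

Even the stricter ranking is tentative, as this panel is unvalidated and no known marker divides the two populations cleanly. Confirm your preferred dose by single-cell RNA sequencing of individual explants, clustered with both controls.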